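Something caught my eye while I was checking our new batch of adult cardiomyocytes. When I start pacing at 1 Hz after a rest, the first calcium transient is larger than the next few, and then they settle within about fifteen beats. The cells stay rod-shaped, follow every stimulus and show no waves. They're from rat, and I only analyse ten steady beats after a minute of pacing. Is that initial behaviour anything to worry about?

No, that's normal for rat ventricular myocytes. You're seeing post-rest potentiation followed by a negative staircase. During the pause, rat cells maintain or gain sarcoplasmic reticulum calcium, partly because their relatively high intracellular sodium limits extrusion by the sodium-calcium exchanger, and the release channels recover fully. The first stimulus therefore releases more calcium, and the transients shrink until influx and efflux balance again. Rabbit and guinea pig cells tend to do the opposite, losing calcium during rest and building up over successive beats.

Settling within about fifteen beats is quite ordinary, and rod-shaped cells that follow every stimulus without waves are just what you want from a new batch. A minute at 1 Hz gives you about four times as many beats as they need to settle, so your ten analysed beats are comfortably at steady state. I'd keep the protocol as it is.

Just use the same pacing period, temperature and bath calcium across groups, and allow the cells to settle again after any pause or change in frequency. When you add a drug or move to a disease model, check that the first and last of your ten beats still match, since altered calcium handling can slow the approach to steady state. If bleaching is a concern, you can keep the excitation shutter closed for most of that first minute.

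For the methods, it's enough to say that cells were paced at 1 Hz for 60 seconds to reach steady state before ten consecutive transients were analysed.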